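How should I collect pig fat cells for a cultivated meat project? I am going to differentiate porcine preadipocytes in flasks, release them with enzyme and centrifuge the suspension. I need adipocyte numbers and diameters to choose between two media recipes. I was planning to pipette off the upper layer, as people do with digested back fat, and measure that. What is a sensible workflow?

Start with a small test spin for each recipe. Adipocytes from back fat float, but differentiation in a flask does not guarantee the same behaviour. Mouse ear mesenchymal cultures yield floating adipocytes, whereas mouse OP9 cells induced for six days pellet, even the big ones. The cause is unknown, and neither example tells you what pig cells will do. By skimming alone, you could choose the recipe whose cells float best and overlook the one that makes more adipocytes.

Mix each suspension well and save some unspun. Centrifuge a little at your normal setting, then sample the top, the liquid beneath it and the pellet. Count objects that have both a nucleus and abundant lipid, which excludes free oil droplets. Use diameter together with droplet appearance to assess maturity. Check the totals and sizes against the saved portion to see whether cells have gone missing.

For the full harvest, collect and wash any floating layer and retain any pellet containing adipocytes. Where they turn up in both, add the counts before ranking your recipes.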